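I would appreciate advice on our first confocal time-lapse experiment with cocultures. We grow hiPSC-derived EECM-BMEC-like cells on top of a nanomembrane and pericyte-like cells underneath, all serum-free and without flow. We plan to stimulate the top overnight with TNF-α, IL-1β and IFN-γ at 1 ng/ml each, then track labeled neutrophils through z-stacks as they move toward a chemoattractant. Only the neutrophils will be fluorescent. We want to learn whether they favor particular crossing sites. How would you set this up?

Lower the dose first, or your favored crossing sites may simply be holes that fluorescence cannot show. This endothelium can lose cells at 50 to 100 pg/ml of each cytokine, and most barriers fail around 25 pg/ml. Do not rely on pericytes to protect it.

Give pilot cocultures 0, 1, 10, 25, 50 and 100 pg/ml each for 16 to 20 hours, always from the top. Survey the whole live membrane by phase contrast and note gaps smaller or larger than a cell. Because pericytes can be mistaken for endothelial coverage, confirm afterward with junctional staining and endothelial nuclear counts. Before fixation, measure lucifer yellow passage for an hour against unstimulated cocultures and coated blanks. Record any chips too damaged to test, and compare ICAM-1 with same-day controls.

Expect to film at about 10 pg/ml, where activation usually leaves the barrier tight or mildly leaky. Pericytes may reduce crossings, so add imaging fields if events are scarce. These doses rest on one line and platform, which is why your pilot should decide.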